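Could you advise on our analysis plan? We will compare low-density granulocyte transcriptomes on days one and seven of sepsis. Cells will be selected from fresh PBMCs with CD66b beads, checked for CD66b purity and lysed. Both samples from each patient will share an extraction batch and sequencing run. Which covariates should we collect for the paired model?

Batch is the usual concern, but processing each pair together takes care of that.

The less obvious issue is that a lone marker decides what enters each pooled sample. In disease, such a marker can embrace several cell types, whose genes are then averaged under one name. The Pitx3 reporter used to sort mouse dopamine neurons does this: it also collects other neurons, making the pool appear richer in markers of other transmitters.

Your pool may include monocytic cells, and a change in their share during the week would look like granulocyte gene regulation. They generally yield more RNA, too. For illustration, a tenth of the cells at five times the yield would supply 36% of it.

In sepsis, CD66b selection can recover both CD66b-high granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells, and your purity figure adds them together. The covariate you need is the monocytic fraction, measured before lysis. Stain each preparation for viability, CD66b, CD14 and CD15, relying on CD66b against CD14 because CD15 can separate them poorly. Check whether VCAN and CSF1R track that fraction, and whether differences between days survive adjustment for it. For claims strictly about granulocytes, sequence sorted CD66b-high CD14⁻ cells.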